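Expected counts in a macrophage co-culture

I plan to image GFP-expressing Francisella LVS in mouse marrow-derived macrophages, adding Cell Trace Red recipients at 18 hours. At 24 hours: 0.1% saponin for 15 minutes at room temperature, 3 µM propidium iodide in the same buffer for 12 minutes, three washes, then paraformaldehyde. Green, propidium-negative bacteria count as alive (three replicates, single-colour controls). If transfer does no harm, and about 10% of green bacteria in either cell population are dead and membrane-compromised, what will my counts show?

For a dead bacterium to be scored correctly, propidium has to cross the macrophage membrane, any surrounding vacuole and the damaged bacterial envelope. My first concern is access, since a dead bacterium that the dye never reaches would count as alive. That could particularly affect recipients, where newly transferred bacteria may still be enclosed in host membranes.

However, saponin opens cholesterol-containing membranes, including the plasma membrane and vacuoles derived from it. Fifteen minutes at 0.1% is ordinarily enough to admit antibodies, propidium is far smaller, and saponin remains present during staining. To turn 10% into 5%, half the dead bacteria would have to stay sealed away for the whole incubation, which seems unlikely.

Could the procedure instead make live bacteria stain? Their envelopes lack the cholesterol-rich membranes that saponin attacks, so I expect little damage. Fixation can make them permeable, but it comes after three washes have removed the free dye. Host nuclei will stain brightly and may obscure a few bacteria, while the single-colour controls let me check separation from Cell Trace Red. Any dead bacteria that have already lost GFP fall outside the count, and the assumed 10% refers only to green ones.

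I expect about 90% of green bacteria to be propidium-negative and about 10% to be propidium-positive in both donors and recipients. Recipients will probably hold fewer bacteria per cell, but the fraction scored alive should be much the same.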